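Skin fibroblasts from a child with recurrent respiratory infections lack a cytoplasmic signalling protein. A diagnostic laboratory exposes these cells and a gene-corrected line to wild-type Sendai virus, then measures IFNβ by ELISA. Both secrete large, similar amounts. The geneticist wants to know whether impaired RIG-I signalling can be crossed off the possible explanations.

Secreted interferon depends jointly on the stimulus and on several host branches. With wild-type Sendai, output can stay normal despite a weakened branch, possibly because viral antagonists obscure the difference. Equal output therefore does not imply intact signalling, so change the input and separate the branches. Compare both lines using wild-type and established C- or V-deficient Sendai, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Read IRF3 dimers, IL-6 for NF-κB and early IFNα induction for IRF7. This reasoning comes from one mouse adaptor, and the comparison tests whether it holds in these human cells.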